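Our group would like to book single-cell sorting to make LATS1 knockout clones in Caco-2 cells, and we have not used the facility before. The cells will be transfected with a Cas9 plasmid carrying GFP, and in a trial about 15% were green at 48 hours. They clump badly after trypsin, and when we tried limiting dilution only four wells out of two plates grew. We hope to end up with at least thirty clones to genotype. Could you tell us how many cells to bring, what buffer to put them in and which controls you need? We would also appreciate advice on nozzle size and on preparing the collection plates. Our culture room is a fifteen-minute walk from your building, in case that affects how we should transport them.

Bring 2 to 3 million transfected cells at 48 hours, and plan on a 100 µm nozzle at about 20 psi in single-cell mode. I would collect ten 96-well plates, since 5 to 10% outgrowth would give roughly 50 to 95 clones. Survival is the main uncertainty, so the preparation matters most.

1. Prepare flat-bottom plates with 150 µL per well of equal parts fresh and filtered conditioned medium, with 20% FBS and antibiotics. Collagen coating and 10 µM Y-27632 for the first few days may improve recovery.

2. Harvest at 50 to 70% confluence. Rinse twice with calcium- and magnesium-free PBS, then use TrypLE or Accutase for 10 to 15 minutes at 37°C. Pipette gently and check for single cells under the microscope.

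3. Resuspend at 1 to 2 million per mL in the same PBS with 1% BSA, 25 mM HEPES and 1 to 2 mM EDTA. If clumps are stringy, replace the EDTA with 50 µg/mL DNase I and 5 mM magnesium chloride. Pass through a 35 to 40 µm strainer just before sorting. Persistent clogging calls for a 130 µm nozzle, if available.

4. Bring about 500,000 mock-transfected cells, split between unstained and DAPI-only controls, and a small GFP sample without dye. Add DAPI to the main sample to exclude dead cells.

5. Carry cells on ice in a sealed secondary container, with spare buffer, and the sealed plates in a separate insulated box without ice. Fifteen minutes is fine.

6. Return the plates promptly to the incubator, mark single colonies and feed at about day seven, and expect to expand at three to four weeks.

Request about two hours and include your biosafety details when booking. Have the remaining GFP-positive cells sorted in bulk too, so you can check editing efficiency and sort again from a recovered pool if needed. Caco-2 cells are aneuploid, so confirm knockouts by both sequencing and LATS1 blot.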